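One arginine replaced in a kinase's SH2 domain stops it binding phosphorylated partners. The domain still folds, but the surface through which it stimulates the enzyme can shift too. Lost activity, usually put down to binding, possibly comes from that second injury.

My other reading concerns YAP, a gene regulator. Its S94A mutation is used to disconnect the partner TEAD, but also loosens association with SRF, so mammary responses can falsely seem to need TEAD. In both, shared structure makes a precise edit less selective than advertised.

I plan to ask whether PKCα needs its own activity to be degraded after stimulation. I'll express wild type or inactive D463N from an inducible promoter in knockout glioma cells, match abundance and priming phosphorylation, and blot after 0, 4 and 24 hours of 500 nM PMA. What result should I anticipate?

My edited pocket is the active site, and my second casualty could be the conformation that the degradation machinery recognises. D463N may well turn over abnormally, tempting me to declare catalysis necessary.

That wouldn't follow from one mutant, however well primed. D463N has over 1,000-fold weaker ATP binding than wild type, which possibly explains its behaviour, while equally dead D463H can turn over much like wild type. Not every lab agrees, so I'll run both and titrate their ATP and ADP binding by thermophoresis in 10 mM MgCl₂. If either disappears on the wild-type schedule, degradation can proceed here without PKCα's own catalysis.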